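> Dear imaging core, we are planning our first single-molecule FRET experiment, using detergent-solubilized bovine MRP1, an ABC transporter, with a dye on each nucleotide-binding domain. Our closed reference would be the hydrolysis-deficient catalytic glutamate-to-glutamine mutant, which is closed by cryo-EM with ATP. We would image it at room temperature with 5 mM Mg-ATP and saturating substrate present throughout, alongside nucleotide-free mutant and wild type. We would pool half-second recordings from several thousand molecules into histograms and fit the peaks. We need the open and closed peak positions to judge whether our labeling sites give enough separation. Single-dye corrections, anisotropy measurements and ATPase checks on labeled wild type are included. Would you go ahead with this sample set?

The sample set has to supply two identifiable peak positions, so the main question is whether the mutant will populate the closed state well enough under the imaging conditions.

Saturating substrate could conceivably hold the transporter inward-facing. From general knowledge of MRP1, however, substrate draws the two halves closer and stimulates ATP turnover, which favors progress toward closure. With 5 mM Mg-ATP and hydrolysis largely disabled, entry into the closed state should be much faster than exit. That objection falls away.

The cryo-EM structure could also overstate the closed fraction, because particles are selected during processing and the temperature may differ. Residual hydrolysis might likewise allow some reopening. Yet ATP is present throughout, so reopened molecules can close again, and a remaining open population would chiefly alter peak heights. The measurement needs positions, and the nucleotide-free mutant shows where the open peak lies in the same protein.

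Half-second recordings would be too short to measure long dwell times, but no kinetics are sought. Snapshots of several thousand molecules sample the population well, and slow exchange helps keep the peaks distinct. Rapid flexing of the separated domains may broaden the open peak, although that width is part of what the labeling sites must overcome and belongs in the test.

The remaining possibility is that a shift reflects the mutation or the dyes. Comparing nucleotide-free mutant with wild type would expose a distorted open state. The single-dye corrections and anisotropy measurements address dye artifacts and restricted rotation, while the ATPase check tests whether labeling has disabled the transporter. If the peaks overlap despite those checks, the most likely explanation is an unsuitable pair of sites, which is what this pilot is meant to discover.

None of these concerns justifies another sample. The mutant with ATP is very likely to give a usable closed reference at higher FRET than the nucleotide-free protein, and the experiment should go ahead as proposed.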